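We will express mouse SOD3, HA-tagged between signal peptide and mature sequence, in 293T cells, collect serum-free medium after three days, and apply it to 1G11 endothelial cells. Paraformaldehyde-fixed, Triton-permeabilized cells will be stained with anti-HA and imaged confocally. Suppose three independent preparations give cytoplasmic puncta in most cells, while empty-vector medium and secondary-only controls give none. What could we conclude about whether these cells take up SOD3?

The obvious reading is that 1G11 cells take up SOD3 from the medium. They carry no HA construct of their own, so specific HA staining must come from what we added. The blank secondary-only control excludes nonspecific secondary binding and autofluorescence, and the blank empty-vector control excludes anti-HA cross-reaction with the cells or with other material released by 293T cells. Three independent preparations make a peculiarity of one batch unlikely.

What could undo this is the tag, if its position next to the signal peptide prevented secretion or made the protein behave unlike normal SOD3. A block in secretion, however, would leave little tagged protein in the medium and push us towards a negative result. It would not readily explain puncta in most cells with every preparation. The signal peptide itself is intact, and placing a short epitope just after it is a standard way to label a secreted protein. Loss of enzyme activity would matter if we were measuring superoxide removal or a downstream response, but we are asking only where the protein goes. SOD3 attaches to cells mainly through its basic, heparin-binding C-terminal region, at the opposite end of the sequence from the tag, and that binding does not require catalysis. To create a false positive, the nine-residue tag would have to supply an entry route of its own, and HA is not a cell-penetrating sequence.

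The straightforward reading therefore holds. Puncta lying within the cytoplasm in confocal sections will be taken to show that 1G11 cells internalize SOD3 from conditioned medium, in a pattern consistent with endocytic vesicles. The images will not identify the receptor or the compartment, or say whether the enzyme remains active there, but the conclusion that it is taken up does not depend on those details.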